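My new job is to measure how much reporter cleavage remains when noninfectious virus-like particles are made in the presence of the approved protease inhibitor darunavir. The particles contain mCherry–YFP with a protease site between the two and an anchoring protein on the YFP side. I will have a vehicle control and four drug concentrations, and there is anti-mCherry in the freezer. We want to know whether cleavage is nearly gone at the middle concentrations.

I should judge residual cleavage from an anti-GFP blot together with mCherry release from permeabilized particles. In particle lysates, these reporters give a cleaved fraction several-fold lower by anti-mCherry than by anti-GFP, and release, which needs no transfer, agrees better with anti-GFP. Even a sample that appears half cleaved from the YFP side shows little free mCherry. With only the freezer antibody, I could mistake partial inhibition for nearly complete inhibition.

Why would the band be so weak? Free mCherry is probably under-detected, perhaps because it transfers less well than the fusion or because the antibody binds it less well. I don't need to choose between those explanations, since my checks are the same either way.

I will start with a partly cleaved sample, such as the vehicle control, in duplicate lanes. One gets anti-mCherry and the other anti-GFP. From unsaturated images I will work out P/(P + U), with P the product and U the uncut reporter. The fragments arise one for one, so a markedly lower mCherry ratio will show that the gap affects my blots.

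Then I will blot the entire drug series with anti-GFP and image release from each preparation. The anchor keeps intact reporter in the particle, which makes loss of mCherry a readout of cutting. I will report the two as estimates side by side.

If an absolute mCherry figure is requested, I can try calibration, which is untested for these reporters. I would blot equal moles of fully cleaved and uncleaved reporter with the series, set k = P(fully cleaved)/U(uncleaved), and use P/(P + kU), provided k is constant.

The plain mCherry ratios can show the broad direction of the dose response. I will write “nearly gone” only for concentrations at which anti-GFP shows mostly precursor and the particles hold on to their mCherry.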